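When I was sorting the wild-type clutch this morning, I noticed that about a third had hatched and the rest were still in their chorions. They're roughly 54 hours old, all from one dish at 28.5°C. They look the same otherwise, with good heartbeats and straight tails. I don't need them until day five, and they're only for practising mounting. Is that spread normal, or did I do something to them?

That's completely normal, and nothing you describe suggests you harmed them. At 28.5°C, zebrafish hatch between roughly 48 and 72 hours, and siblings in one dish routinely come out many hours apart. A third at 54 hours is about what you'd expect, and those still inside are developing just as well.

Remove the empty chorions and any dead embryos, refresh the medium, and keep them at about 50 per 90 mm dish. Nearly all should be out by tomorrow. If a few remain after 72 hours, you can tear the chorions open with two pairs of fine forceps or just leave those fish out of your practice. They won't need feeding before day five, but check your local rules, as that is when they become regulated in many places.

By then most will have inflated swim bladders and tend to float or roll. For live mounting, let the tricaine take full effect, use 1 to 1.5% low-melting-point agarose cooled to about 35°C, and nudge each fish into position with a hair loop until the gel starts to hold.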